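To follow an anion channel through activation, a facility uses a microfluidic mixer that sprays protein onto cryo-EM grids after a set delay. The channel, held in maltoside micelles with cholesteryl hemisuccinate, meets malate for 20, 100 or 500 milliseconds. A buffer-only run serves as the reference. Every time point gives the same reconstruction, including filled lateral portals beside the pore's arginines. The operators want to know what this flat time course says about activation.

Start with what each particle has bound. For simple competition, the equilibrium malate occupancy is

f = (M/Km) / (1 + M/Km + C/Kc).

Here M is the malate concentration, C is the cholesteryl hemisuccinate (CHS) level in the micelle, and Km and Kc are their dissociation constants in matching units.

CHS enters the equation because its sterol can occupy a portal while its succinate binds the malate-coordinating arginines. Micelles concentrate it, so C/Kc can greatly exceed M/Km. Then f stays near zero at every delay, and all grids may show the same lipid-plugged states. A flat series therefore cannot establish that activation is slow or requires voltage.

It follows that you should set C to zero. Omit CHS from solubilization onward, and repeat both the malate and buffer runs.

Each map also averages over particles, hiding minority states. Therefore classify every dataset equally on pore and portal density, without symmetry, and compare the unplugged fractions.

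Competition is inferred from a single channel. If removal has no effect, turn to bilayers and voltage.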